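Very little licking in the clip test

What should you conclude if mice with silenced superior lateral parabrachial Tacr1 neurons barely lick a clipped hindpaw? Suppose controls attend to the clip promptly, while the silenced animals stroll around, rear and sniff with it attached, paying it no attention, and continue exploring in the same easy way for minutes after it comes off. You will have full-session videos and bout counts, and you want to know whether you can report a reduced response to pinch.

Assessment: This pattern is a reduced response, and the ordinary licking comparison is appropriate.

A low count is deceptive when some other reaction grows as licking shrinks. That happens when these same neurons are activated: mice have fewer bouts during the pinch, yet shake more and keep licking after release. Escape attempts, freezing or impaired movement would also prevent you from reading a low count as relief.

The mice described here move normally and ignore the paw both with the clip on and afterward. Nothing has taken the place of licking. This fits the known effect of silencing, which almost abolishes both licking and shaking.

Action: Complete the analysis in the usual way.

1. Verify from the session log that both groups had the same clip, placement and previous exposure. Each application should last 60 seconds and none should exceed 70.

2. Rename the videos so that the scorer cannot tell which mice were silenced.

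3. Count licking bouts from placement to removal, using one definition of a bout throughout. Keep animals that score zero, because a mouse that ignores a properly placed clip provides a valid observation.

4. Confirm viral targeting as you normally would, and apply your preset exclusion rules before revealing the groups.

5. Compare silenced and control mice using one value per animal. Show the individual points and the group difference with its confidence interval, choosing an analysis suited to counts with many low values.

6. State in the results that the silenced mice moved normally and disregarded the clip, so readers can see what the low count represents.

Resolution: You do not need a second stimulus or a repeat test to interpret this pattern. Report the fall in licking as a reduced response to pinch, for which reduced pain is a fair reading.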